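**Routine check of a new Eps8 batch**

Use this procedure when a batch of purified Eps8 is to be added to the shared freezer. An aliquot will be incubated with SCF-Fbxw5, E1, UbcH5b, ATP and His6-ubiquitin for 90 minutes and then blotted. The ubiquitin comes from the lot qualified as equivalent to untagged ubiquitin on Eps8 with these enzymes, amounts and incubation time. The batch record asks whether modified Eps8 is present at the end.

His6-ubiquitin can mislead when an unchecked stock is used to rank substrates or reject a faint one. SCF-Fbxw5 modifies MCAK, for instance, much more slowly with it than with untagged ubiquitin. Here the lot already matches untagged ubiquitin in the very reaction being run, and only the endpoint is wanted, so proceed as usual.

1. Thaw the qualified His6-ubiquitin and note its lot number, because the match applies to that stock.
2. Assemble the reaction with the standard amounts and UbcH5b, so that it stays within the qualified conditions.
3. Set up a second tube lacking SCF-Fbxw5, which will show whether the products depend on the ligase.
4. Add ATP and stop both tubes at 90 minutes, since that is the time at which the two forms agree.
5. Blot for Eps8, so that ubiquitin attached to the enzymes isn't counted as product.
6. Record the endpoint alone, as one late sample doesn't measure a rate.

No additional ubiquitin comparison is needed. Pass the batch if it gives a clear ligase-dependent ladder.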